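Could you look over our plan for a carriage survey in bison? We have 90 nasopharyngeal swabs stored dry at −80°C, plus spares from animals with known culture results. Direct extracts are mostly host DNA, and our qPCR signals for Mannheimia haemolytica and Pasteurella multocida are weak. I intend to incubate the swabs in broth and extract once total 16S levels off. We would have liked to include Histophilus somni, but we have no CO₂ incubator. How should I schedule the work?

Keep H. somni on the panel. Despite its pure-culture requirements, it can increase from dry-frozen cattle swabs in aerated broth. It peaks late, around 14 hours, whereas M. haemolytica levels off near 8 and total 16S near 10. Your stopping rule could therefore miss carriers. Those timings rest on little evidence, so establish your own for bison.

1. Incubate culture-positive and culture-negative spares individually in 14 mL of brain heart infusion with 1% glucose at 35°C, stirring vigorously under an air-permeable seal.
2. Pellet 1 mL at the start, then every two hours from 8 to at least 16.
3. Run each species assay and 16S qPCR on equal amounts of DNA.
4. Plot each species with its positives and negatives apart, since numerous negatives can hide a rise in a few carriers.
5. Adopt the hour when your targets are jointly highest in the positives, checking that these separate from the negatives.

Report the survey as detected or not detected, because incubation changes the original proportions.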